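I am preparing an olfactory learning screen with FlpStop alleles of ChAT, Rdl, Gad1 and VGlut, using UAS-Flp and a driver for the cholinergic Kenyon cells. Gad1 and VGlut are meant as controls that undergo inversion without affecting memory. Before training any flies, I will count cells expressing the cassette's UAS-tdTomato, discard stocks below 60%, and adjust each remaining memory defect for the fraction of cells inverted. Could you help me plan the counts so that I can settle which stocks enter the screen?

First establish whether Kenyon cells express each host gene, because that may decide which stocks pass your cutoff. Although tdTomato has its own UAS, it can stay completely dark despite GAL4 and Flp, apparently where the surrounding locus is silent. Your rule could discard two sound controls.

1. Use transmitter identity, transcript data or staining to predict each pairing. ChAT should label most cells. So should Rdl, since cholinergic neurons can express this GABA receptor. Expect few or no red cells from Gad1 and VGlut, which specify other transmitters.

2. Include an independent UAS-GFP. In each brain, divide double-positive cells by GFP-positive cells. Working pairings typically give roughly 70–95%, and the fraction is a lower bound on inversion.

3. Order nSyb-GAL4 now. Cross it, with UAS-Flp, to Gad1, VGlut and any other allele that proves dark. A sound allele should label many neurons in its own reproducible pattern, so do not expect a uniformly red brain.

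4. In parallel, test your Kenyon cell driver and Flp with an allele known to label those cells.

5. Read the controls together. Darkness with the broad driver points to the stock or cross. Failure of the known allele points to the driver, Flp or staining. If both controls work, record your zero as a valid result for that locus in Kenyon cells and keep the stock.

6. Do not use a dark allele's count to adjust memory scores, or borrow another allele's efficiency. Before describing Gad1 and VGlut as inverted controls, sort the GFP-positive cells and run orientation-specific PCR.

That last test matters because silencing remains a hypothesis, based on two loci in one cell type. Dark cells might have a repressed reporter or might have failed to invert. Conversely, some unexpressed genes may permit labelling, so red signal does not prove host expression.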